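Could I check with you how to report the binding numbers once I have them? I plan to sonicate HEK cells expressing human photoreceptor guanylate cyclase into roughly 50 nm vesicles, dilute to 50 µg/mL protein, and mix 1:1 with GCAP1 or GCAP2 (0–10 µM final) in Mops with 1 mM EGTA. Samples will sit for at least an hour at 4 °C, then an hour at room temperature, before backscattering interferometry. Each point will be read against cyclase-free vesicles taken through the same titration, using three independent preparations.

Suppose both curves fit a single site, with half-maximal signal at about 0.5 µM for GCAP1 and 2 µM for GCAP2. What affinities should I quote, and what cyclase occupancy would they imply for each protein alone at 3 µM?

Half-maximal signal equals the dissociation constant only if the signal reflects cyclase binding and free GCAP is close to the amount added.

Micromolar protein does change bulk refractive index, and GCAPs can associate with membranes. However, the cyclase-free vesicles receive the same titration, so both contributions are subtracted. A false curve would require a substantial difference in nonspecific binding between the vesicle preparations. With matched vesicle amounts, this is unlikely to produce reproducible saturation.

Ligand depletion is also small. Mixing leaves 25 µg/mL total protein. If cyclase makes up roughly 1–5% of that, at about 120 kDa per subunit, its concentration is about 2–10 nM. Even the upper estimate is only 2% of the lower midpoint, so added and free GCAP are effectively equal.

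The values can therefore be quoted as apparent dissociation constants of about 0.5 µM for GCAP1 and 2 µM for GCAP2, a fourfold preference for GCAP1. They apply to calcium-free conditions at room temperature, and the report should state the magnesium concentration and the spread across preparations. The GCAP2 value will be somewhat less precise because 10 µM reaches only about 83% of saturation. At 3 µM of each protein alone, occupancy is 3/(3 + 0.5), or about 86%, for GCAP1 and 3/(3 + 2), or 60%, for GCAP2. These percentages refer to accessible, binding-competent cyclase sites.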